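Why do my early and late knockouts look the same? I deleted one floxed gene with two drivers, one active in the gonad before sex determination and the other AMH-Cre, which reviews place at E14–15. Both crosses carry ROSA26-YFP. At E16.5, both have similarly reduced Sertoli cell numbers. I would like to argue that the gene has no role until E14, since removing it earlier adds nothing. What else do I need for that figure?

You need to show when each cross loses the protein. Your "late" driver can activate the reporter in essentially all Sertoli cells by E12.5, with the target protein gone around E13.5. If that happens in your mice, both knockouts lack it before E14, and their similarity cannot exclude an earlier role. The date in the reviews reflects which stages were examined and how sensitive the assays were. It is the latest that onset could be.

Start with embryos at E11.5, E12.5, E13.5 and E14.5, going younger for the early driver as needed. At E11.5 there are no cords, so determine sex by PCR. With few litters, begin at E12.5, move backward if labeling is full, and move forward only while protein persists. Collect Cre and reporter carriers with wild-type target alleles too, so that cell loss does not distort your view of labeling.

Co-stain YFP and the target with GATA4 or WT1, using location within cords to distinguish Sertoli cells from other somatic cells. SOX9 and AMH are risky because the knockout may reduce them. Leave out the PAX8-positive rete, which AMH-Cre does not recombine, and use target-expressing neighbors as a staining control where that driver spares them.

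For every embryo, work out what proportion of Sertoli cells have YFP and what proportion of YFP cells have lost the protein. Give each change as a window between stages. Full labeling in your first sample supports only "by this stage."

Finally, sort fetal YFP cells and confirm excision by PCR. Protein can linger after successful excision, and waiting until birth risks losing the deleted cells.

Your comparison tests only the period when one cross has the protein and the other lacks it. Treat my dates as a guide, since the evidence is thin and findings differ among labs. Check them yourself, including whether E11.5 is really negative.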